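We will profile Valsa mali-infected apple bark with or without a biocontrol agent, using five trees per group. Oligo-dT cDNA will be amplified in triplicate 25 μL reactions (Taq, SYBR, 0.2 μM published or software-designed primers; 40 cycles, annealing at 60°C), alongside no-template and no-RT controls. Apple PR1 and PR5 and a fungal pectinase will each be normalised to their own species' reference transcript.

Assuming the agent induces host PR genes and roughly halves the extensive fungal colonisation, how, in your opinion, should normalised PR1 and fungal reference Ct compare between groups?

Because SYBR reports any double-stranded product, primer dimers or off-target amplicons could bring Ct values forward and compress a difference. To matter, they would have to supply a substantial share of the fluorescence at threshold. That mainly happens with scarce templates, whereas PR1 in infected bark and a reference transcript from an extensively growing fungus should both amplify well before dimers emerge. The planned controls address dimers and genomic DNA, and a melt curve would reveal most other products. This is unlikely to change the comparison.

The changing mixture of host and fungal RNA also deserves consideration. With less fungus, a fixed RNA input contains more apple RNA, but this raises PR1 and the apple reference together and cancels on normalisation. The raw fungal reference Ct has no such correction, so it follows the fungal share of the RNA. If the fungus supplies a large part of the total, halving its biomass could reduce that share by somewhat less than half, shrinking the shift without reversing it.

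Normalised PR1 should therefore be higher in treated bark, giving a smaller ΔCt against the apple reference. The fungal reference Ct should also be higher, by roughly one cycle, assuming equal RNA input and near-doubling per cycle. That modest shift may be partly obscured by variation between trees, and it reflects reduced colonisation rather than a faulty reference. Normalised pectinase need not fall, since it measures expression within the fungus that remains.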